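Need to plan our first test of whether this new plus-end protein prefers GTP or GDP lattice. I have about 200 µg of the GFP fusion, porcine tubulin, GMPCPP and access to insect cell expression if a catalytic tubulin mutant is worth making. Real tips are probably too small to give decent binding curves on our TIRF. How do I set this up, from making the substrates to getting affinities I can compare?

I would start by titrating the protein against GMPCPP and GDP segments of the same microtubules, which gives you micrometres of each lattice under identical conditions. Hold off on the mutant until you have that result.

- Make seeds from 20 µM tubulin (about 10% dye-labelled and 15% biotinylated) with 0.5–1 mM GMPCPP in BRB80 for 30–60 minutes at 37 °C. Pellet, depolymerize on ice and repeat to reduce residual GDP.
- Attach them to biotin-PEG glass through NeutrAvidin. Grow GDP segments with 12–15 µM dimly labelled tubulin and 1 mM GTP for 10–15 minutes, then immediately cap with 3–5 µM tubulin in GMPCPP. Wash out free tubulin, and avoid taxol because it alters the lattice.
- Spin the fusion protein and try 1, 10, 100 and 1,000 nM in BRB80 with 50 mM KCl, casein and an oxygen scavenger. Reduce the salt if nothing binds. Then run eight to ten concentrations around half saturation on three separate days, checking that binding has plateaued in time.
- Measure background-subtracted GFP intensity per micrometre on about 30 segments of each type, with fixed imaging settings. Fit Kd and maximum signal separately for each lattice, keeping microtubules sparse to avoid depletion. If binding does not saturate, report the ratio of initial slopes.

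Your protein should be ample: for a 100 kDa fusion, 200 µg is 2 nmol, and 50 µl at 1 µM uses 5 µg. Freeze single-use aliquots.

The main catch is that GMPCPP is an imperfect GTP mimic. EB proteins, for example, bind it much more weakly than growing tips. Include a dynamic chamber to confirm tip tracking, and try GTPγS extensions grown from seeds as a third substrate.

If the protein tracks tips but shows no GMPCPP preference, or the analogues disagree, catalytic α-tubulin mutants are worth making because they retain real GTP. For human α1B/βIII, start with 20% E254Q and 80% E254N, since either alone, like E254A, distorts the lattice in its own way. Tune the ratio to wild-type growth speed and check for straight microtubules with uniform EB3 binding. Compare the mixture with recombinant wild type of the same isotypes, since porcine tubulin differs in both isotypes and modifications. It is still a mimic, so the Kd at real tips may differ.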